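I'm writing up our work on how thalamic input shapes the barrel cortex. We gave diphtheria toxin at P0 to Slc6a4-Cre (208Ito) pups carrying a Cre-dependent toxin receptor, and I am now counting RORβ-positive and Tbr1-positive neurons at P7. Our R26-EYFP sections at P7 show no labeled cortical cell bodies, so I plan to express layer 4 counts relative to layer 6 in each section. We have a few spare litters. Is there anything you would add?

Use those litters to map EYFP at P0, and drop layer 6 as your denominator. This driver faintly labels layer 6 at birth, and the signal disappears by P7 despite permanent recombination. Expect to lose about half of those Tbr1-positive neurons, probably through direct killing, which could hide a layer 4 deficit in your ratio. Compare each layer with toxin-treated Cre-negative littermates instead. Also stain for dying cells daily through P7, since death can surge around P5 to P6 and then subside. These expectations rest on few animals, so confirm them in yours.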